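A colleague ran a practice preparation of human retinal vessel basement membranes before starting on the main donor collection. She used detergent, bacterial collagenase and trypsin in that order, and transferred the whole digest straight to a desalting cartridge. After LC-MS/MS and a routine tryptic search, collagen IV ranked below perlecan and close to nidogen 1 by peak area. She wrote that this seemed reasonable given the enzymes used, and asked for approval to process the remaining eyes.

Approval should wait, because the enzymes do not adequately explain this ranking. With everything dissolved and retained, collagen IV ought to contribute around a sixth of the matrix signal, or about three to five times as much as nidogen 1. The search does lose the chopped helix, but the collagenase-resistant NC1 domains are thought to keep the total area high.

Her account includes no check that the membranes dissolved, and that matters most. She should centrifuge any reserved digest and look for remnants by microscopy. She should also inspect the NC1 peptide peaks, confirm that all collagen IV chains were summed, and see whether α1 is approximately double α2.

If material remains, she should repeat the preparation with membranes from two eyes in 150 µL PBS plus 50 µL of 1,000 U/mL collagenase. After 24 hours at 37°C, she should reduce, alkylate, trypsinize overnight and verify dissolution before desalting.

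The expected share is only a guide from limited evidence, so her own fully dissolved replicates should set the final tolerances.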